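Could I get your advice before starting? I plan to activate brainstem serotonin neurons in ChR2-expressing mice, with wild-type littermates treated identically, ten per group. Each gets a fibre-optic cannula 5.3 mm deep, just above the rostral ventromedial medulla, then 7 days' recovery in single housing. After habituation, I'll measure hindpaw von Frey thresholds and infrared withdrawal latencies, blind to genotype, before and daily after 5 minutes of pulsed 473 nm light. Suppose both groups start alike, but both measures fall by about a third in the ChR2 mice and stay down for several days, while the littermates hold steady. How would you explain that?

My first reading would be that activating these serotonin neurons facilitates pain. The rostral ventromedial medulla projects to the spinal dorsal horn, where serotonin can enhance nociceptive transmission, and lower thresholds with shorter latencies mean both mechanical and thermal hypersensitivity.

I do wonder about the cannula, since injury or inflammation so close to a pain-modulating region could shift sensitivity by itself. But to produce your result, that damage would have to affect only the ChR2 mice and show itself only after illumination. The littermates have the same surgery, implant, housing and light, and each animal's baseline is taken after recovery. Lingering inflammation should therefore move both groups, yet yours start alike and the controls stay flat. The implant doesn't explain the difference.

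So the first reading holds, and I'd go ahead as planned. Five minutes of activation would be sufficient to sensitise the mice for days. Since ChR2 closes within tens of milliseconds of the light going off, that persistence points to a lasting change in the pain circuitry, plausibly central sensitisation driven by descending facilitation.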